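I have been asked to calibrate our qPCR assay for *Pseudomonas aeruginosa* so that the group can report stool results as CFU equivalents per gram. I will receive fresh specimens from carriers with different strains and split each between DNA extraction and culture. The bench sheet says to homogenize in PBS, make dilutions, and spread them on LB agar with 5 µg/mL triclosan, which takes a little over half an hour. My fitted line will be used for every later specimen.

Any error in my plate counts will be built into all those later results, so I need to settle the culture side first. What worries me is PBS followed by triclosan. Each is normally harmless to this species, but after about 30 minutes in PBS, many viable cells can fail to form colonies on that agar. In stool, I could be low by tenfold or more for one strain and right for the next.

I would probably blame the gap on DNA from dead cells. The regression would not rescue me either, because the loss varies by strain and seemingly by plating density. It could alter the slope and scatter as well as the intercept.

I will use Vogel–Bonner minimal (VBM) agar without triclosan, which lets me keep PBS. I could instead do every step in cool LB broth and keep the old plates, but I would have to validate that in stool and watch for growth.

My order of work is this:

1. I will take three independent cultures of each of several carrier isolates through PBS and through LB, with my real delay and temperature. I will plate on plain LB, VBM and LB-triclosan, looking for a selective-to-plain ratio near one. The evidence is from one laboratory, with little on feces, so I want my own check.
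2. I will plate stool from noncarriers to see whether VBM suppresses the background.
3. I will homogenize a weighed portion of each specimen in 1 mL, dilute 20 µL into 180 µL repeatedly, and plate several dilutions.
4. I will check for roughly tenfold steps between plates and repeat any series that collapses.
5. I will compute CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × stool grams).
6. I will regress log10 CFU/g on log10 gene copies per gram and inspect the residuals by strain.

Older counts made by the bench sheet will stay out of the fit.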